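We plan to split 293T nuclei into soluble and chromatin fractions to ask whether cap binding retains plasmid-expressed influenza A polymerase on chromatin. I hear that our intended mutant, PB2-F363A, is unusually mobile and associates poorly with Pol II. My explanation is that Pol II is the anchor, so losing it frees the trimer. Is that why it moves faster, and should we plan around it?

Plan around it, yes. Your explanation is likely to be part of the answer. In 293T cells, for at least one polymerase, F363A assembles normally, loses most Pol II association and moves about fourfold faster. But depleting Pol II does not even double wild-type mobility, and the mutation may disrupt other PB2 contacts too. Whatever the cause, extra F363A in your soluble fraction could not be assigned to cap binding.

Before fractionating, purify wild type and candidate mutants through affinity-tagged PB1 at 42 h, with a mock control. Blot for PB2 and serine-5-phosphorylated Pol II, and reject candidates that reduce either.

F404A preserves both associations and normal mobility, but it supports full cap-dependent reporter expression in another strain. Any replacement therefore needs a direct cap-binding assay and a minigenome test against wild type in your background.

Drop F363A as your sole test of cap dependence, and fractionate with a mutant that keeps both partners while demonstrably losing cap binding and cap-dependent transcription.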